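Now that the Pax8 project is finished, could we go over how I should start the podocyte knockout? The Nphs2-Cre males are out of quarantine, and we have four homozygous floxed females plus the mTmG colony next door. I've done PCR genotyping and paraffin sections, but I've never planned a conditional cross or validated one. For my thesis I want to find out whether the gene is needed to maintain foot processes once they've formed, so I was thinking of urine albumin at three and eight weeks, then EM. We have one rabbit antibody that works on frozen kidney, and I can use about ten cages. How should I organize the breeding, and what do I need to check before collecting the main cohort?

Start the cross now, but be aware that Nphs2-Cre switches on at the capillary loop stage, before foot processes mature, so a defect could reflect either formation or maintenance. For a firm maintenance claim, you'll want adult deletion with Nphs2-rtTA plus tetO-Cre, or a podocyte CreERT2. I'd enquire about importing one while using your line to see whether there is a phenotype.

For breeding, allow about six months to the first eight-week data:

- Set up two trios of Cre males with your floxed females. Make sure you also have a source of flox/flox mates, because those four will age. If necessary, intercross Cre-negative offspring.
- Cross Cre-positive flox/+ sons to flox/flox females. A quarter of pups will be knockouts, with Cre-negative littermates and Cre-positive heterozygotes as controls.
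- Use one cage for Cre crossed to mTmG, three or four for other breeding, and the rest for weanlings. Keeping the reporter separate saves a generation.

Before the main cohort, check the following in about three mice per genotype:

- The reporter cross should show GFP confined to podocytes, although that doesn't prove your gene is deleted.
- PCR should detect the deleted allele in kidney cortex or isolated glomeruli. Finding it in ear DNA suggests germline or ectopic recombination.
- Your antibody should lose its podocyte signal on frozen sections at birth and three weeks. Costain with guinea pig anti-nephrin, and use a far-red secondary on mTmG tissue. If staining is ambiguous, try RNA in situ against the floxed exon.

Three and eight weeks are sensible, but add urine and EM in the first week to see whether foot processes formed normally. Measure albumin to creatinine ratios in eight to ten mice per genotype, balanced for sex, and agree humane endpoints beforehand. A few microlitres of urine on a Coomassie gel makes a quick screen. At every harvest, put 1 mm cortex cubes straight into glutaraldehyde, so EM is always available.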